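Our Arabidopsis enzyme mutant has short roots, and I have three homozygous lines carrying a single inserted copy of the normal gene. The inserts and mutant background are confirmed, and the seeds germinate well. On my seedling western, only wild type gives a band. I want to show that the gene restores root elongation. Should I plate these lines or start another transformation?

The customary screen keeps only lines with strong bands, but it can reject plants that make enough enzyme to grow and too little to detect. Your wild-type band does not establish sensitivity to small amounts.

Plate all three verified lines beside wild type and the mutant in three independent experiments. On a preselected day, score elongation as (line − mutant)/(wild type − mutant), and report every line. Scores repeatedly near one demonstrate rescue despite blank lanes. Your enzyme's requirement is unknown, so measure the roots before spending months on another transformation.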